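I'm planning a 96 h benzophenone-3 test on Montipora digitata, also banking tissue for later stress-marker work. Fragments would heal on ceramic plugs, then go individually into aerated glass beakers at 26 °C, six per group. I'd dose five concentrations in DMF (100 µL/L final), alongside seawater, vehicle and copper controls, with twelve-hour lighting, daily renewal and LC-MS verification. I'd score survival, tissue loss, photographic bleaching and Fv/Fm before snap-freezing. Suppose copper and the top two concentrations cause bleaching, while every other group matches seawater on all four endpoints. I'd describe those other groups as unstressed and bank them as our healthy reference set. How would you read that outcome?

Bleaching with copper would show that the fragments can respond and that your scoring detects it. Loss of benzophenone-3 to glass, plugs or tissue could make the lower doses look harmless, but daily renewal and LC-MS let you relate effects to measured exposure. A vehicle group matching seawater would also make DMF alone an unlikely cause of the bleaching. The effect at the top two concentrations would therefore be credible under your lighting.

The harder step is getting from normal endpoints to unstressed tissue. Death, tissue loss and visible bleaching are fairly late outcomes, and a coral can lose a considerable share of its symbionts before photographs show it. Fv/Fm reports on photosystem II in the remaining algae and says little directly about the host. A fragment could hold all four steady precisely because it has increased its antioxidant, chaperone or detoxification activity, which is what your later markers would probably measure.

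That matters here because benzophenone-3 is lipophilic and can be taken up and metabolised by coral tissue, and you would know that higher doses cause harm. The vehicle group is not automatically a clean baseline either, since DMF at 100 µL/L could shift metabolism or associated bacteria without changing appearance. Pooling these groups could build a treatment response into your reference and hide the effects you later look for.

I would read the outcome as no detected effect on those four endpoints over 96 hours at the lower three concentrations, with molecular stress still unknown. My one change is to bank every group under its actual treatment, reserving the reference label for seawater controls, so that vehicle can be compared with seawater and dosed fragments with vehicle. I cannot say that hidden stress will be present, but I am confident these endpoints cannot exclude it.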